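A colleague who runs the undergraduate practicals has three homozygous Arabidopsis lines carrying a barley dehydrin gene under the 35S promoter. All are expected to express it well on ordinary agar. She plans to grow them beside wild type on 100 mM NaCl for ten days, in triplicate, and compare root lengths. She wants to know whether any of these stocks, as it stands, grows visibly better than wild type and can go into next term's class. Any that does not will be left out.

The plan is sound. A reviewer might be tempted to request transcript measurements from the salt plates, because a 35S transgene that is abundant on ordinary agar can lose much of its RNA under salt. This is known for the willow gene SmAP2-17 in Arabidopsis, where the loss probably masks a benefit. It matters when someone wants to turn poor growth into a verdict on the gene, since a decline across lines would leave that verdict open.

Her question, however, concerns three particular stocks that the students would use unchanged. A line that grows poorly because its transcript has dwindled is just as unsuitable for the class as one that grows poorly with the transcript intact. No qRT-PCR result would alter her choice.

She should use the medium and timing planned for the practical, and look for a root length advantage that is obvious and consistent across replicates. A failure should be recorded as a property of that line under those conditions. She can proceed as planned and choose the stocks on growth alone.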